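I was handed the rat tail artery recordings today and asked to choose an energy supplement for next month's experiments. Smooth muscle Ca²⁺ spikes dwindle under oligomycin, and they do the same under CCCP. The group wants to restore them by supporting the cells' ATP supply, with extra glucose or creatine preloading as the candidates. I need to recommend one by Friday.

Both candidates assume that ATP is short, but what shows that? I only have two drugs giving similar traces. Stalling the synthase backs electrons up in the respiratory chain, and the resulting reactive oxygen species (ROS) can silence spikes themselves. CCCP could be working separately, through depolarization. I might spend a month treating a shortage that isn't there.

So I'll request vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM), each with and without 10 µM MitoTEMPO to scavenge mitochondrial oxidants. I'll compute 1 − after/before, average within each rat, and compare the antioxidant conditions directly. I also want total ROS, since a superoxide probe alone could miss the increase.

If MitoTEMPO protects spikes from oligomycin only, ROS explain at least part of that effect, and spiking with the synthase blocked weakens the case for supplements. If it protects against both, I'll suspect oxidants in both. If inhibition survives with ROS controlled, I'll assay ATP.

Labs disagree about this effect, so I need to see it in our vessels. Friday's recommendation will be this experiment.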